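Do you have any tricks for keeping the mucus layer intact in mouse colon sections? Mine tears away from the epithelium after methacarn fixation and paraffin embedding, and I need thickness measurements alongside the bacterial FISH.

My best bet is shrinkage and brittleness from processing, made worse by sectioning and flotation. Start with unflushed, unopened colon containing a pellet, cut a few millimeters beyond each end, and handle it only by those ends. Put it straight into fresh methacarn (60% dry methanol, 30% chloroform, 10% glacial acetic acid). Try 3 to 4 hours against overnight, then keep the time constant.

Keep water out until it's in wax, since aqueous steps collapse the mucus and routine processors often start in formalin or 70% ethanol. A reasonable schedule is two 30 minute changes of dry methanol, two 20 minute changes of absolute ethanol, two 15 minute changes of xylene, and about two hours in paraffin at 60°C with one change. Long clearing and hot wax harden the pellet, which then pulls the mucus away.

Cut 4 to 5 µm sections from a chilled block with a fresh blade, going slightly thicker if the pellet crumbles. Float them briefly at about 40°C, collect on charged slides and dry overnight at 37°C. During FISH, keep the chamber humid, wash gently and let coverslips float off. Counterstain with anti-Muc2 or UEA-1 after hybridization.

To find the damaging step, inspect a section before dewaxing, stain its neighbor with Alcian blue and take a third through FISH. A smooth gap in all three suggests shrinkage, ragged tears that change between sections suggest cutting or flotation, and loss only after FISH points to adhesion or washing. If it still separates, methacrylate resin such as Technovit 8100 holds the contents together better, though antibody staining is harder.

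Measure blind, perpendicular to the epithelium, at 10 to 20 evenly spaced points on several true cross sections, and average per mouse. Use distal colon consistently, exclude detached stretches and record how much you excluded in each group. Fixed mucus shrinks considerably, so use live explants if you need absolute thickness.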